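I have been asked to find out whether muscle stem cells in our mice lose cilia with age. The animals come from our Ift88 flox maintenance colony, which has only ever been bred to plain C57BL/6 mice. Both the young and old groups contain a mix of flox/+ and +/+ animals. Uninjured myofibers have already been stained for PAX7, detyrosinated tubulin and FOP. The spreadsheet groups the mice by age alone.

Can I leave the two genotypes together? I would separate them if Cre had deleted the floxed allele in the stem cells. Losing just one Ift88 copy there can reduce ciliation and regeneration, so such mice would pull down my young reference value and could hide part of an age difference.

But this colony has never been crossed to a Cre line. The floxed allele is intact, and every mouse has two working copies. Grouping by age alone is fine, and there is no Cre effect to control for either.

I will code the slides and score about 20 fibers per mouse, with at least four mice at each age. For every PAX7-positive cell, I will find the ciliary base with FOP and record the shaft as absent, shorter than 1 µm or longer. A FOP spot persists without a cilium, so only cells with a detyrosinated tubulin shaft count as ciliated.

Then I will calculate one percentage per mouse and report the difference between young and old, with its confidence interval.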